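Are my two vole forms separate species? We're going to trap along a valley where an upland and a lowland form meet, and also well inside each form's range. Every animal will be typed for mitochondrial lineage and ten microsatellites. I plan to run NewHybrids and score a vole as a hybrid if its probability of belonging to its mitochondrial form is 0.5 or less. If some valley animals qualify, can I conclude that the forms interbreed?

Not from those calls alone. A panel that small can label pure animals as hybrids, enough to suggest a hybrid zone that doesn't exist. Use your voles from outside the valley to simulate pure, F1, F2 and backcross genotypes, then analyze them with your planned settings. Also rerun the real voles in different combinations. Conclude that the forms interbreed if simulated pure voles are rarely miscalled, simulated hybrids are recovered, and valley calls stay far above the false rate in each combination. Otherwise, call them putative hybrids, try a stricter cutoff, and retype suspects and references at thousands of SNPs.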